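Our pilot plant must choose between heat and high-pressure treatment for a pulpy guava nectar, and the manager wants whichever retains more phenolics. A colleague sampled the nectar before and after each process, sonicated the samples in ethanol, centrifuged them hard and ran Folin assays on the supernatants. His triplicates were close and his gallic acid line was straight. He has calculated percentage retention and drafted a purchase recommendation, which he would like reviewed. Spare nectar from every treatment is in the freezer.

Repeat the assay on uncleared extracts, filtering only after the colour has developed, before recommending either process. His pellets may contain reactive material that ethanol and sonication left behind. In cloudy juice, clearing first can remove something like a fifth to a third of the response, and a hard spin can lose as much as a filter.

That loss need not cancel in a retention ratio. If processing changes how much material stays with the pulp, he could be ranking the processes by what remains in the supernatant. Close triplicates and a straight line would not reveal this, and no fixed correction can repair it.

1. Mix each thawed nectar and sonicate one volume with four volumes of ethanol for 30 minutes.
2. Resuspend the solids before every dilution and transfer, then run the complete Folin reaction on the cloudy aliquot.
3. Pass the reacted mixture through 0.22 μm Nylon 66 and read promptly at 760 nm. Stagger the starts so that slow filtration does not make reaction times unequal.
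4. Treat standards and reagent blanks identically. Compare filtered with unfiltered reacted standards to detect dye binding, run a filtered sample blank without colour reagent, and confirm that two dilutions agree.
5. Calculate gallic acid equivalents as dilution factor × (blank-corrected absorbance − intercept) / slope. Retention is 100 × treated value / untreated value.
6. Assay portions of the untreated and both treated extracts in the old order too. The percentage shortfall is 100 × (1 − result clarified before / result clarified after).

The evidence for this effect is narrow, so the last step matters for guava. If the shortfall is negligible throughout, his draft stands. Otherwise, he should use the new figures. In either case, he should call them retention of Folin response, since guava's abundant ascorbate also produces colour.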